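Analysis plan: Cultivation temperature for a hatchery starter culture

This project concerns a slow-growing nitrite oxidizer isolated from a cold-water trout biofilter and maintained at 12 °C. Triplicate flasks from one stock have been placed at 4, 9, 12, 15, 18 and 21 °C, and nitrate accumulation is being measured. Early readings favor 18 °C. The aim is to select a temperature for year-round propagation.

We will select the fastest temperature whose rate remains stable over at least three passages, since an early leader may keep weakening after the second. Rates will be exponential-phase slopes of ln(nitrate) against time. The leader, adjacent temperatures and the 12 °C control will be transferred at identical dilution and nitrate concentration. Continued decline in rate or final nitrate relative to the control disqualifies a temperature, and ambiguous trends require further passages. The coldest flasks are allotted a year. This precaution derives from one ammonia oxidizer, so our transfers will establish whether it applies.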